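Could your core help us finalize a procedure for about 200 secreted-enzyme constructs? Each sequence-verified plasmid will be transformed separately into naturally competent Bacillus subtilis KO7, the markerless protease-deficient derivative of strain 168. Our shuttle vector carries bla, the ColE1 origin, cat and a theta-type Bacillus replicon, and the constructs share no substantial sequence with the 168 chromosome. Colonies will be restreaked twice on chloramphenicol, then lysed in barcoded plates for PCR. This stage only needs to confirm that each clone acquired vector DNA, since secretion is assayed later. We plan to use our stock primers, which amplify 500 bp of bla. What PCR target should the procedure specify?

The relevant comparison is between plasmid copies inside the sampled cells and copies arriving by any other route. A small aliquot of colony lysate represents roughly 100,000 to a million cells. With several copies of a theta replicon per cell, even 10% lysis supplies tens of thousands of templates or more, sufficient for a clear band within 30 cycles.

Leftover transforming DNA is initially the largest competing pool, since a microgram of an 8 kb plasmid contains about 100 billion molecules. However, a colony pick samples only a tiny fraction of the first plate, and each restreak dilutes nonreplicating DNA by further orders of magnitude. After two restreaks, carryover should be negligible.

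The host offers no convincing source of a false band. Its native beta-lactamase gene, penP, is too divergent for ordinary vector bla primers, and the markerless deletions leave no resistance cassettes. Without chromosomal homology, integration of cat with loss of the backbone is unlikely. Although bla is unselected in Bacillus, it replicates on the same molecule as cat and need not be expressed to be detected. Occasional deletions elsewhere would not invalidate the limited claim that vector DNA was acquired.

Reagents are the remaining source, because recombinant polymerases can contain traces of bla from their production plasmids. Tens to hundreds of contaminating copies would typically trail a true positive by around ten cycles. That margin is ample with moderate cycling, although it could disappear in a long endpoint reaction after the true positives have reached their plateau.

The procedure should specify the 500 bp bla target with the existing stock primers. Limit amplification to about 28 cycles and include an untransformed KO7 lysate on each plate to cover the small risk of reagent background. Confidence is high that this will confirm vector acquisition.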